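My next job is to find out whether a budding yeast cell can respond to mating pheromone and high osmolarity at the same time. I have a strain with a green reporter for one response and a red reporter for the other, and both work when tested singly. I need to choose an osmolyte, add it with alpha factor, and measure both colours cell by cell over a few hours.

I should use 0.75 M KCl and measure survival with both stimuli present. Sorbitol sounds gentler, but at 1 M with 10 µM alpha factor I could lose roughly a third of the cells within two hours, about five times the loss in KCl. Those dead cells may glow red while making no reporter, falsely suggesting that the responses exclude each other. These estimates come from a single strain background, so I will stain mine with 0.01% methylene blue, record blue cells over total cells, and analyze only the unstained ones.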